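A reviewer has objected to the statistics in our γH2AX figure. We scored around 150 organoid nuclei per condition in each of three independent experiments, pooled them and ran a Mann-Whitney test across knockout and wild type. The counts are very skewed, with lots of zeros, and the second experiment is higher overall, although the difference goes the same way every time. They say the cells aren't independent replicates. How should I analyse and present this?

The reviewer is right. Nuclei from one experiment share a culture and a staining session, so your n is three, and pooling makes the p value far too small. You can fix this with the data you have.

I would calculate mean foci per nucleus for each genotype in each experiment, take logs of those six means, and run a two-tailed paired t test, pairing by experiment (a ratio paired t test in Prism). Means of 150 nuclei behave well despite the skew, whereas medians may sit at zero. Pairing on the log scale handles the higher second experiment by comparing fold changes. Avoid a Wilcoxon test here, since three pairs can never give a two-sided p below 0.25, and don't set each wild type to 1 before an unpaired test.

A good alternative is a negative binomial mixed model on the raw counts, for example in glmmTMB, with genotype fixed and random effects for experiment, sample within experiment, and organoid if recorded. It suits nested or unbalanced data, but its p values can be optimistic with only three experiments. If the biology is really about a damaged subpopulation, compare the percentage of nuclei above a threshold such as five foci. Choose your main readout before testing.

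Present it as a SuperPlot, with individual nuclei as small, faint points coloured by experiment and the means overlaid as large symbols, joined within each pair. Report the fold change, its 95% confidence interval and the exact p value. If that misses 0.05, show the consistent direction and soften the claim, or add a number of experiments fixed in advance.

Your response could read: "We agree and have reanalysed the data using independent experiments as the unit of replication (n = 3, approximately 150 nuclei per genotype per experiment), comparing log-transformed means by paired t test. The revised figure shows each experiment separately."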